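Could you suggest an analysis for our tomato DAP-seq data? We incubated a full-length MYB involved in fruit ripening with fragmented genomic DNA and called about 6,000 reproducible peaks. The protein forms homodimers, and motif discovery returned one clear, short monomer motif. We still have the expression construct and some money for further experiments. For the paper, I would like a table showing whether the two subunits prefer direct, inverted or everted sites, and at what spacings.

Your table depends most on how you handle gaps of about 0–1 bp. When subunits sit that close, one half-site can prefer entirely different bases. Searching for two consensus copies can then miss even the commonest dimeric site, and allowing one mismatch is unlikely to recover it.

1. Count consensus pairs for every orientation and gap against a background that preserves monomer abundance. Mark negative results at tight or overlapping spacings as unresolved.

2. Spend your money on high-throughput SELEX with long random inserts. Keep the protein full length, since truncation can change spacing preferences. Discover enriched seeds de novo, and build a matrix spanning the whole dimeric site from each seed and its single-mismatch neighbors. Force neither half to match the monomer, and allow several matrices per arrangement.

3. If SELEX falls through, align and orient single monomer matches, find words enriched at fixed flanking offsets, and build matrices from those subsets. This fallback is untested, so reserve peaks for validation. Ordinary discovery will probably miss dimers because 6,000 sequences undersample long motifs.

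4. Scan with each matrix, starting at p = 0.00001, and divide hits in peaks by hits in shuffled peaks. Change the informative bases in any altered half and rescan. Matches should fall severalfold. Otherwise, the normal half may explain the enrichment.

5. Score bound and unbound windows by their best match. Compare the area under the precision–recall curve for monomers alone and with each dimer added. A gain supports an altered motif, but its absence does not disqualify a conventional one. Inspect peaks with high dimer and low monomer scores.

6. Tabulate enriched conventional arrangements and validated altered ones with their matrices. For any borrowed matrix, check whether simulated sequences selected with a looser, overlapping motif reproduce its enrichment. Confirm dimer binding by gel shift against a single-site probe.

Evidence for drastic alteration is thin, and close paralogs can differ. If your learned halves match the monomer, consensus counting should suffice.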